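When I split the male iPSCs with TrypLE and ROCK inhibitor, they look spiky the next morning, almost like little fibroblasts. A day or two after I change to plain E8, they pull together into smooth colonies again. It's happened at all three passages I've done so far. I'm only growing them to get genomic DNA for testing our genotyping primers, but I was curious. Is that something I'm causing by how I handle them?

That's the normal response to ROCK inhibitor, and your handling sounds fine. The drug relaxes the actin and myosin contraction that otherwise kills dissociated iPSCs, so they spread out and extend spiky processes. Once you remove it and the cells make contact with their neighbors, they pack back into smooth colonies. Differentiated cells would stay flat or scattered, so the recovery you see each time is good reassurance.

Carry on with the usual 10 µM Y-27632 and change to plain E8 after about 24 hours. The shape has no effect on genomic DNA, so you can harvest whenever you have enough cells. One nearly confluent well of a six-well plate should give several micrograms, which is plenty for testing primers. Freeze a spare pellet too, and you won't need to regrow them for the next set.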